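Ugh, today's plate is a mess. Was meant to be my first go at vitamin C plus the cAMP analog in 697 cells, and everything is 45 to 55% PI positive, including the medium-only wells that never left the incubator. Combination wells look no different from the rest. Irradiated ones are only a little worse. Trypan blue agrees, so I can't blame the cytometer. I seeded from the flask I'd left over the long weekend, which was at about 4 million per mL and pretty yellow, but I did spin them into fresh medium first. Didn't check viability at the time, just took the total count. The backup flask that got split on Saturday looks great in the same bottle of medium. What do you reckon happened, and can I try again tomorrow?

Most likely the cells were already dead or dying when you plated them. Four million per mL in yellow medium is badly overgrown for 697, and fresh medium won't rescue cells committed to apoptosis. Dead cells also come down in the spin and inflate a total count. The healthy backup largely clears the medium, and this plate tells you nothing either way about the combination.

Yes, go again tomorrow from the backup, provided it is at least 90% viable and still growing well, ideally around 0.5 to 1.5 million per mL. Count it today and split it if needed so it doesn't go the same way. If it has already overgrown, give it a passage or two first.

For the repeat, I'd do the following:

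- Seed at 0.3 to 0.4 million viable cells per mL, and check a spare untreated well with trypan blue before starting the flow staining.
- Include untreated, vehicle, each agent alone and the combination, with and without irradiation. Take the sham plate along to the irradiator so handling matches.
- Make the vitamin C just before use and protect it from light. Use sodium ascorbate or neutralize the acid.
- Try a small range, such as 0.05, 0.2 and 1 mM, since this is your first go. Keep cell density and medium constant, because ascorbate generates peroxide, which both cells and pyruvate remove.

If you still have the old flask, a trypan count is the quickest check, and poor viability there would pretty much settle it. Have a look for bacteria before discarding it, since contamination also turns medium yellow, though the density is explanation enough.

Should the untreated wells die again while the backup flask stays healthy, look at the plating itself. Spin gently at about 200 to 300 g for five minutes, keep bench time short, and fill the outer wells with PBS to limit evaporation.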